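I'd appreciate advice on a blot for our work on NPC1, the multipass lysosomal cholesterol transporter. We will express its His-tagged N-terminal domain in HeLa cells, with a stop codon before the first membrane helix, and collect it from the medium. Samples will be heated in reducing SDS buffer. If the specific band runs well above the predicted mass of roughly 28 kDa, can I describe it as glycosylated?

Yes, read it as a glycoform. False glycoforms are a concern when a protein retains its many membrane helices, as with full-length HGSNAT, which gives a probable aggregate after direct SDS extraction and heating. Your construct stops before those helices and is secreted as a soluble domain, so slower migration has its usual meaning.

Heat the samples as planned and run medium from mock-transfected cells alongside. For direct confirmation, add a PNGase F digest with a matched no-enzyme incubation. Keep your normal preparation and label the band as the glycosylated domain.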